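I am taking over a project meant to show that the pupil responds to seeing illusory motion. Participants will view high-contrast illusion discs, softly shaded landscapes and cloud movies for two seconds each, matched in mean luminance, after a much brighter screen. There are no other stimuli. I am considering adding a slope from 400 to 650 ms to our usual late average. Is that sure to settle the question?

A quick report from the late average could say that pupils simply dilate to everything, by different amounts. It would miss that they first constrict to illusions and then widen. Averaging the entire presentation would hide this as well.

So I need the slope, but is it sure to settle our question? No. A negative slope shows constriction without explaining it. Our discs differ from the landscapes in contrast as well as apparent motion, and either might be responsible. The evidence for a role of seen motion is thin and concerns mean pupil size.

I will subtract the last 500 ms of fixation as a mean baseline, plot from onset, and confirm the window in a pilot before committing to early, late and overall scores. I will also interleave discs whose elements are reordered to cancel the illusion, matching luminance, contrast and spatial frequency, and gather motion ratings afterwards.

If those discs give the same dip, I will attribute it to image properties. If they don't, and the dip follows each observer's ratings, I will report support for a perceptual contribution.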